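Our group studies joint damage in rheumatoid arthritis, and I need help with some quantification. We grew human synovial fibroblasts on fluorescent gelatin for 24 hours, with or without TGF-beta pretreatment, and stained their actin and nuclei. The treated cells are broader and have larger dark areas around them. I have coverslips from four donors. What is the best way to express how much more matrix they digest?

First establish that the extra dark area was digested. TGF-beta can make fibroblasts more contractile, so treated cells may strip away gelatin that stays attached under untreated ones. An intensity cutoff would score that as proteolysis.

Code the files and review both groups' uncorrected images with actin alongside. Flag sharply bounded holes with bright ridges or pleats, especially near prominent stress fibers. Digestion usually lacks those ridges. Mask the holes and pleats before estimating background, and keep them out of your degradation total. Size alone will not sort them, because digested spots coalesce.

Now pick one threshold from intact and plainly digested areas. Divide each coverslip's degraded area by its nuclei, counting only unmasked regions. Add the percentage of cells with actin puncta above digested spots.

For every donor and treatment, give the torn area, the excluded cell fraction and the results before and after masking, which may remove your most responsive cells.

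These signs are suggestive rather than proven. Holes that still form with GM6001 are probably mechanical. If you cannot separate them from digestion, call that condition unquantifiable.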